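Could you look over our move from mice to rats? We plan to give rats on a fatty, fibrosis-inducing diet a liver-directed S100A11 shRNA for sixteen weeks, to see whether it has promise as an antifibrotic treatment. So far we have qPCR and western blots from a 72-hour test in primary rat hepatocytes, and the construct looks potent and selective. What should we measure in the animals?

A protein can become depleted in a treated organ while its transcript stays normal. In mouse liver, prolonged S100A11 knockdown can do this to S100A10, and a few days in culture may reveal nothing. The evidence is narrow and the mechanism unknown, so find out whether it happens in rats before assuming either answer.

1. Confirm that your antibodies distinguish rat S100A10 from rat S100A11, for example against the recombinant proteins.
2. Collect treated and control-vector livers at about four weeks. Around eight animals per group is a starting point, to be adjusted for the variability of your rat blots.
3. Run western blots and RT-qPCR for both genes on each liver. Normalize to loading or reference genes, then divide by the control mean. Low S100A10 protein with normal mRNA points to loss after transcription. A fall in both suggests hairpin cross-targeting or transcriptional regulation.
4. Repeat everything at sixteen weeks, because silencing can weaken considerably. Unchanged liver fat at the early collection is no reason to stop.
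5. If S100A10 drops, add rats in which it alone is silenced to a similar degree. Mouse results are mixed, with S100A10 loss easing steatosis in some hands and worsening it in others. This group tells you the direction on your diet.
6. To assign the benefit to S100A11, return S100A10 to control levels during knockdown, and try an independent hairpin. Subtracting one group's effect from another's is unreliable because the effects may interact.
7. If tumors develop, record their number and volume separately.

The main risk for your project is overrating the target. In mice, losing S100A10 reduces fibrosis by itself, so it could supply part of your benefit. It also encourages tumors in fatty liver, which could conceal protection from S100A11 loss. Until S100A10 is shown to be intact or restored, describe your findings as effects of the shRNA treatment.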